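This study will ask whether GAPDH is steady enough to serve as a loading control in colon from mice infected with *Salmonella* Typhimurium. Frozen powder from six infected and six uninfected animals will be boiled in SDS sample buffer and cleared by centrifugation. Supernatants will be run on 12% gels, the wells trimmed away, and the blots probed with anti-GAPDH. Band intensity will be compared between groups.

An immunoblot band forms from protein that dissolves during extraction and migrates into the gel. Preparation therefore has to suit the target. In this same infected tissue, routine handling can miss curli, the bacterial amyloid, whose fibers withstand boiling SDS and whose signal stays in the well even after one formic acid treatment. That target calls for three rounds of acid and transfer of the wells.

The target here is GAPDH, a soluble host enzyme that dissolves readily in SDS and runs at about 36 kDa. Any curli in the sample do not alter that, so ordinary extraction and trimming are appropriate.

We will first use a dilution series to find a load within the linear range of detection. Equal amounts of protein will then be run, with both groups represented on every gel. Each background-subtracted GAPDH band will be divided by its lane's total protein stain. Treating the mouse as the unit of analysis, we will report the ratio of infected to uninfected values with its confidence interval. Sample preparation will proceed as proposed.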